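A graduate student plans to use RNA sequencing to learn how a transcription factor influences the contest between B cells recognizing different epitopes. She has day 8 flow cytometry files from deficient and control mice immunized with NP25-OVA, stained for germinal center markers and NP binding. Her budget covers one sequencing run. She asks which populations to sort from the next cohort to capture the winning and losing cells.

**1. Can her existing files define those populations?**

They cannot. NP25-OVA gives hapten-specific cells so much avidity that few carrier-specific rivals appear, and any increase in dominance may be hidden. NP-negative cells cannot be assumed to recognize OVA. Sorting from mixed chimeras given this antigen would be no remedy.

**2. What should she establish before paying for sequencing?**

She needs conditions where both specificities are plentiful. She should test reduced loadings in normal mice, selecting an OVA-dominant preparation at approximately 3 NP per molecule and an NP-dominant one at approximately 9. She then immunizes both genotypes with each, stains with NP and OVA probes on day 8, and compares the per-mouse quotient of normally dominant over subdominant cells.

**3. Which outcome would justify the sort?**

A factor that limits dominance should, when lost, boost OVA's lead in the first condition and NP's in the second. She can then sort both specificities from both conditions, separating rank from antigen identity. Evidence for the design is limited to one gene, and the contest may precede germinal center entry.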